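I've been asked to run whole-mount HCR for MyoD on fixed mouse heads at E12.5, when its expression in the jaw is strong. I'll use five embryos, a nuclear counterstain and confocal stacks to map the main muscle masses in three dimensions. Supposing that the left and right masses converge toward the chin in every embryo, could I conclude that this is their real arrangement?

I pause at sending probes into an uncut head, because anything applied from outside can under-report what lies within. For that to mislead me, though, the target would have to be faint enough for the loss to hide it. That is the trouble with early Scx in the jaw. Whole mounts miss it, probably through poor penetration, and suggest a false order of appearance, so onset belongs on fresh-frozen sections.

My target is strongly expressed, and I'm describing where bright masses lie, with no claim about when they first appear. Strong expression and three-dimensional anatomy are just what whole mounts are good for. I'll follow the usual protocol, reconstruct the stacks, and, if the five embryos agree, report the convergence as the arrangement of the MyoD-expressing masses at E12.5.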